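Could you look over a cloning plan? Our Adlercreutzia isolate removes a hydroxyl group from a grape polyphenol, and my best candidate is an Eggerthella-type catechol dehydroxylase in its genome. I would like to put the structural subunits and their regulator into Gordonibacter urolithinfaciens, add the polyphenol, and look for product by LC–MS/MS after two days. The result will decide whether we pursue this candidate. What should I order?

Order a longer insert. In this host, the Eggerthella lenta dopamine and catechin dehydroxylases are inactive without their own accessory genes. That requirement is not established for your enzyme, but a blank from the short insert could make you discard the right candidate.

Read the whole locus, including both ends of any tandem array. Keep every accessory gene, even those that look irrelevant or are not induced by the polyphenol. Clone that complete set with the subunits and regulator as your first construct, and measure product beside the donor and an empty-vector control.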